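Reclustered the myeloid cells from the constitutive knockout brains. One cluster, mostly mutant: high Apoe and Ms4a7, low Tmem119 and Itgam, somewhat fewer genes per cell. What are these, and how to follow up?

These could be strongly altered microglia, monocyte-derived cells that have settled in the brain, or border-associated macrophages. Ms4a7 often marks the latter two, but doesn't establish origin. Which gene is deleted? After developmental Arp2/3 loss, the most altered microglia can have this profile, including low Itgam (CD11b). For other genes, that's only a possibility to test. A constitutive knockout could also have defective microglia leaving room for replacements, or a peripheral immune change.

Start with the data you have. Mrc1, Lyve1, Cd163 and Pf4 favor border macrophages. Ccr2 and Ly6c2 suggest recent monocyte arrivals, though these fade after engraftment. Retained Sall1 with Cst7, Lpl and Itgax favors reactive microglia, whereas absent Sall1 fits either replacement or lost microglial identity.

The lower gene count warrants a quality check, although poor quality alone wouldn't explain high Ms4a7. Compare mitochondrial fraction and ambient RNA, see whether the cluster survives downsampling to equal depth, and confirm that several mutant mice contribute. If you enriched on CD11b, you may be undercounting these cells, so sort all CD45+ cells next time. By flow, look for a CD11b low population within the CD45 low band.

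Then look in sections, using Ms4a7 RNAscope with Iba1, P2RY12, CD206 and a vessel marker. Check Iba1 against PU.1, then score CD11b within whichever finds the cells reliably. Cells confined to vessels, meninges or choroid plexus are border macrophages, while parenchymal ones could be altered microglia or engrafted cells. Proving origin takes fate mapping, for example with Ms4a3-Cre, which is worth the breeding only if they're parenchymal.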